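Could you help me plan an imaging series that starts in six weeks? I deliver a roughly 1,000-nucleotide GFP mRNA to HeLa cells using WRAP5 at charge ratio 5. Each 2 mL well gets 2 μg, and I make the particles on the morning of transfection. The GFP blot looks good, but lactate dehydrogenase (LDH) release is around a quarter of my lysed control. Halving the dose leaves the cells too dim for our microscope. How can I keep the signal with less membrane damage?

Assemble your particles this week and leave them, already mixed, at 4 °C. Same-day mixing seems safest, but the age of a WRAP5:mRNA preparation affects its toxicity. After one to three months in the refrigerator, the same composition can cause very little leakage and still express well. Free peptide probably does the damage and may slowly join the particles or stick to the tube, although neither explanation has been tested.

Dropping to 1 μg would normally be my first suggestion. Since you need 2 μg, follow this plan.

1. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so twelve wells need 24 μg of mRNA and 72 nmol of peptide.
2. Bring the two components to equal volumes in 5% glucose. Pipette the mRNA into the peptide, wait 30 minutes and sonicate for five.
3. Date the tube and refrigerate it for about a month. Nobody knows whether less time is enough. Keep unmixed peptide and frozen mRNA for a fresh control.
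4. Before use, look for diameters of 50–90 nm and polydispersity around 0.4 or below by dynamic light scattering. If the sample is heterogeneous, sonicate for another five minutes.
5. Apply stored and fresh particles to wells on one plate, leaving others for untreated and fully lysed controls. Omit serum for four hours, because it nearly abolishes expression if present during uptake, then add it to 10%.
6. At 24 hours, calculate percent toxicity from LDH as 100 × (treated − untreated) ÷ (fully lysed − untreated). Run all lysates on one blot, since separately normalized blots cannot establish equal potency.

The evidence is thin and the size of the benefit is uncertain, so finish this check before imaging. Use the stored batch if it is gentler, ideally well under 20%, and bright enough. If GFP and LDH both collapse, suspect lost material.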